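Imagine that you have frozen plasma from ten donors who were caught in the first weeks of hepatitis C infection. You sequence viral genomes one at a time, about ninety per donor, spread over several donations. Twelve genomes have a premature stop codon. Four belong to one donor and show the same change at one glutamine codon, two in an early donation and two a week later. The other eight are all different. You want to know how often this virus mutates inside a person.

The tempting argument is that stops are lethal, so all twelve must be brand new. But think about those four. At this depth and ordinary error rates, the chance of even one coincidental match in a donor is well under one in a thousand. You are almost certainly seeing one mutation that survived. We think intact genomes in the same cell supply the missing proteins, though that is inferred. You can look for support for shared ancestry in other mutations the four carry together.

So what do you do? First check tryptophan codons for APOBEC3 editing, which really does produce independent repeats and needs its own analysis. Then pool each donor's dates and count each distinct stop once. Your twelve genomes become nine events.

The rate is three times that count, divided by the possible stop-creating substitutions summed over all your genomes, identical ones included. Using twelve would raise it by a third. That is less than your roughly twofold sampling uncertainty, and it is specific to this example. Report nine with a Poisson interval, and show twelve for comparison.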